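One use of brain imaging is to tell male fruit flies from females. Measure the traditional anatomical compartments, and much of the brain looks alike. Yet certain regions are strikingly larger in males. They cut across those compartments, and get averaged with ordinary tissue. The unit you measure can conceal where a difference lives.

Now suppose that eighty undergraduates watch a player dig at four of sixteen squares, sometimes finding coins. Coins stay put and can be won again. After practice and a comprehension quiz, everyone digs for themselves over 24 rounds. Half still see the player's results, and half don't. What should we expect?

Our compartment is now a whole group, and averaging over it will spread any local change thinly across every member. Expect the hidden group to revisit more empty squares, and to look as though everyone forgets a little.

But here is something you couldn't deduce from flies. Hiding a demonstration can lead a minority of adults to repeat all of it, failures too, even after passing your quiz. Nobody knows why. Those people have remembered every location! So count omitted hits and repeated misses for each student. Set aside all-hit rounds, and call someone a habitual copier if at least half the remainder match exactly. Then see how much of the gap survives without them, before you attribute any to memory.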